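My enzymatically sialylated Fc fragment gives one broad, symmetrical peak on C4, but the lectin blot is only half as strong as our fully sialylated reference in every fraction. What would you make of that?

Most likely your Fc is only partly sialylated. C4 barely separates glycoforms, so a mixture can give one symmetrical peak with the same lectin signal throughout. I'd consider three explanations:

1. Only one arm has reacted. If you used ST6Gal1, it strongly prefers the α1,3 arm, which would fit half the signal. Repeat at 37 °C for 48 to 72 hours, adding 1 to 2 mM fresh CMP-sialic acid twice daily. Exchange the buffer midway, because accumulated CMP inhibits the enzyme and promotes the reverse reaction.

2. There is too little galactose to build on, as is common with recombinant Fc. Treat first with B4GalT1, 5 to 10 mM UDP-galactose and 5 mM manganese chloride for 24 to 48 hours.

3. The blot comparison is misleading. Check equal loading against a dilution series of the reference, and confirm that the linkages match, since SNA detects α2,6 sialic acid.

The quickest way to decide is LC-MS of the reduced sample and reference. Each galactose adds 162 Da and each sialic acid 291 Da, so you can see which step stalled. HILIC of released glycans also works.

If a second round still falls short, enrich on SNA agarose and elute with lactose, accepting some loss. Use material that hasn't been through C4, which can denature Fc.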